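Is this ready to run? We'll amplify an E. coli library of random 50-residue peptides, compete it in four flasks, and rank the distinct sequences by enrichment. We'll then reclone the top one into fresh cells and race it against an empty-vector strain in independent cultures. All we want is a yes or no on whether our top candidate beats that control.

A hitchhiking chromosomal mutation is the usual fear, but recloning into fresh cells leaves that behind. Your ranking also comes from a propagated pool, where many entries may descend from one original. That causes trouble whenever the entries are added up as independent evidence. A hit rate or regression can be dominated by one family of near-identical peptides, which is why those analyses need clustering first.

You may well have such a family, and your winner may belong to it. But you aren't adding entries up. Your answer comes from a new test of one defined sequence, which beats the control or doesn't, whether it had two hundred relatives or none.

Go ahead as planned. Take the top sequence, verify the new construct, and run the head-to-head competitions, calculating the uncertainty from the variation among those independent cultures.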